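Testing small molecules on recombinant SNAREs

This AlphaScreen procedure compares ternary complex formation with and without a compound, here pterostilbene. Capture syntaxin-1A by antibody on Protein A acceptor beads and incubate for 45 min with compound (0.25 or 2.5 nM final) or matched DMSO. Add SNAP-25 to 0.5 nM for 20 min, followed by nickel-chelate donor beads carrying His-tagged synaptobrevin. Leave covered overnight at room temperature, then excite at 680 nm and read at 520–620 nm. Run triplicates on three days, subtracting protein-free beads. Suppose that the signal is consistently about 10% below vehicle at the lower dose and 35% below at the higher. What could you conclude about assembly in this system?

Syntaxin spends its first 45 minutes tethered to a bead and exposed to pterostilbene, then has 20 minutes with SNAP-25 before synaptobrevin arrives. At subnanomolar SNAP-25, association is slow, so much of the assembly probably happens overnight. Once zippered, a complex essentially stays assembled at room temperature. The morning signal therefore records accumulated complex.

That long wait could let inhibited samples catch up with vehicle, or allow some pterostilbene to oxidise or adsorb to plastic. However, the plate is covered, conditions are mild, and the compound is present from the start. Catch-up or compound loss would generally shrink a difference, so neither readily explains a reproducible, dose-dependent decrease.

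At the read, pterostilbene meets singlet oxygen, and a phenolic stilbene could intercept it and mimic inhibition. Singlet oxygen survives about 4 microseconds in water, so a 35% loss would require quenching at roughly 100,000 per second. Even a diffusion-limited quencher at 2.5 nM supplies only about 25 per second. Partitioning into beads would raise the local concentration, but realistic quenching is also far slower than the diffusion limit. Pterostilbene absorbs in the ultraviolet, so it will not appreciably filter the excitation or emission either.

The compound could also disturb the proteins' attachment to the beads, which protein-free blanks would miss. It is not a strong nickel chelator, however, and these concentrations are far below those at which nonspecific disruption or colloidal aggregation is expected.

The reasonable conclusion is that pterostilbene reduces ternary SNARE complex formation in this system in a dose-dependent way, lowering the assembly signal by about 10% at 0.25 nM and 35% at 2.5 nM. Those percentages need not equal the exact fraction of complexes lost, because bead signals are not strictly linear. Two doses at one endpoint do not establish an IC50, identify the target SNARE, or distinguish slower assembly from a lower final yield.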